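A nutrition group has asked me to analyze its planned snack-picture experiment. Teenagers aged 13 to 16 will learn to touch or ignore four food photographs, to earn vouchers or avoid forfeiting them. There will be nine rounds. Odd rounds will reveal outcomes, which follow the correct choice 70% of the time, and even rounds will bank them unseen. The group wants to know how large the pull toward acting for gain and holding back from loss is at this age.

I will give them one estimate for revealed rounds and another for unseen rounds. In healthy young adults responding to faces with 80% reliable feedback, this pull, Pavlovian bias, is approximately 40% stronger in the alternating blocks that lack feedback. I cannot assume that figure for teenagers, snacks or 70% reliability. If anything similar happens, though, a combined value would partly reflect how many rounds we chose to hide, and readers could mistake it for a feature of adolescence. Separating them is free.

My starting table needs correct and error counts for each teenager, round and condition. From the accuracies I get bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), with touching counted as go.

I also want all four curves. The adults press less mainly for loss cues when feedback stops, which hurts go-to-avoid and helps nogo-to-avoid, and their overall accuracy edges up. I therefore must not equate a larger score with poorer learning.

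The mixed model will be accuracy ~ action × valence × round type × centered round number, with random effects for participants. Nogo, avoid and unseen get +0.5, while go, win and revealed get −0.5. If action × valence × round type is positive, bias is greater in unseen rounds.

A linear time term won't capture a steep start to learning, and that start falls in a revealed round. So I will also delete round 1, which leaves rounds 4, 6 and 8 with revealed rounds on both sides. I will compare each with its neighbors' average, first in percent and then using ln[(correct + 0.5)/(errors + 0.5)], which stays finite for flawless rounds.

Should the difference vanish with a narrow confidence interval, my first attempt will be to model early learning and merge later rounds. Should it show on only one scale, I will keep both estimates and say it is scale-dependent. If it holds on both, or the data are too noisy to say, the group gets two estimates with no mechanism attached.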